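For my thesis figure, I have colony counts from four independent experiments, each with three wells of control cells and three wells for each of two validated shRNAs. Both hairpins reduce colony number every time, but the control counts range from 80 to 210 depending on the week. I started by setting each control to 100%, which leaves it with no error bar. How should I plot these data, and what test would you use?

I'd plot the raw counts with each experiment's values connected, and run a repeated-measures ANOVA on the log counts. Average the three wells first, since they're technical replicates, so n is four.

For the main panel, put control, shRNA 1 and shRNA 2 along the x axis and colonies per well on a log y axis. Give each experiment its own colour and join its three means with lines, with individual wells as faint dots if you like. This shows the control's real variability, and similar proportional drops appear as parallel lines.

For the analysis:

- Take the log of each mean, because a drop from 200 to 100 should count the same as one from 80 to 40.
- Run a one-way repeated-measures ANOVA, matched by experiment, followed by Dunnett's test comparing each hairpin with control. In Prism, enter four rows and three columns. In R, fit log count against condition plus experiment, then get the Dunnett contrasts from emmeans.
- Back-transform the differences and their 95% confidence intervals, so you can report each hairpin as a percentage of control alongside its adjusted p value.

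Your normalised version makes a good second panel. Show the four percentages for each hairpin with their geometric mean and confidence interval, and draw the control as a dashed line at 100%. It needs no error bar, because its variation is already carried in the ratios. Just don't include that column of 100s in an ordinary ANOVA or unpaired t test.

Two ratio paired t tests with Holm correction are a good alternative, especially if one hairpin is much more variable. If any means are zero, use a negative binomial model on the summed counts, with experiment as a factor. Avoid the Wilcoxon test, since four pairs can never give a two-sided p below 0.125.

In the legend, state that points are means of triplicate wells from four independent experiments and that statistics used log-transformed values.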